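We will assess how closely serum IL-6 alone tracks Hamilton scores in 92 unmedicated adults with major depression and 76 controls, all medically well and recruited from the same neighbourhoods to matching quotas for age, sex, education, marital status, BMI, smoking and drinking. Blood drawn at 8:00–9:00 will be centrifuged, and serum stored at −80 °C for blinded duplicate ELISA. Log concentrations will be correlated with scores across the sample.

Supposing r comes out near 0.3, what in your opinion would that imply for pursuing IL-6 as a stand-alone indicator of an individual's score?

An r of 0.3 explains about 9% of the variance, so I wonder whether handling could be hiding a much tighter relationship. Clotting activates blood cells, which can release IL-6 if tubes stand for hours, but prompt spinning limits that. Tube walls and separator gel might adsorb a little, though abundant serum proteins compete for those surfaces. Storage at −80 °C and one thaw preserve IL-6 well, and morning draws limit daily variation.

The ELISA antibodies can be bridged by heterophilic antibodies in occasional samples, and concentrations of a few pg/mL may approach the kit's floor. Still, even if half the measured variance were noise, correcting it would raise r only to about 0.42.

Pooling patients and controls could also produce some of the correlation through a group difference alone, but that would make tracking of severity among patients weaker still.

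I would not pursue IL-6 as a stand-alone indicator. With 168 people, the 95% interval is roughly 0.16 to 0.43, and at 0.3 the prediction error is only about 5% smaller than guessing the mean score for everyone. That supports a modest association across people, with very little information about any individual's score.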